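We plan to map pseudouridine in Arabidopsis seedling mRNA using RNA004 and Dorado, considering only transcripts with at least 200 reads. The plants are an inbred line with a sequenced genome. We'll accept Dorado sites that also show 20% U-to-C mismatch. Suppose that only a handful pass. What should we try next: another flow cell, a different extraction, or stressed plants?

Depth is the usual suspect, but 200 reads is ample to see a mismatch of that size.

Look instead at why you expect mismatches at all. You are asking a newer detector to repeat its predecessor's mistake. When the mistake is corrected, a test built on it starts rejecting true positives.

The mistake here is calling pseudouridine C, which was common with RNA002. With RNA004, a fully modified position can fall far below your cutoff. I suspect the same in Arabidopsis, so a short list could wrongly suggest that your seedlings carry little pseudouridine. The evidence covers few sequence contexts and other labs' findings are mixed, so test modified and unmodified oligonucleotides matching several rejected candidates.

Then try rescoring before growing anything. Stop requiring mismatch, and keep C calls out of the modified count, because mismapping between related genes can supply them. Sequence unmodified RNA transcribed in vitro from seedling cDNA, using identical Dorado settings. For each non-variant site, divide modified reads by all classified reads matching the reference, and subtract the control's rate for that 9-mer. Rank those reaching 20%, and save high confidence for sites also supported by something independent, such as chemical mapping of comparable seedlings.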